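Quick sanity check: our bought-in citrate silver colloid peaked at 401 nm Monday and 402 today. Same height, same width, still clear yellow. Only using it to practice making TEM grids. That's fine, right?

Yes, that's fine. A 1 nm shift is within normal measurement variation, and the unchanged height, width and color all point to a stable colloid. Aggregation would show as a weaker, broader peak or a shoulder at longer wavelengths.

For practice, put about 5 µL on the carbon side of a grid, leave it for a minute or two, wick from the edge with filter paper, and let it dry fully under a cover. If the drop beads up, a brief glow discharge helps it spread. If coverage is sparse, add another drop or wait longer before wicking.

Keep the stock dark in the fridge, without freezing it. Expect a few clumps on the grid, since even good colloids bunch together as they dry.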